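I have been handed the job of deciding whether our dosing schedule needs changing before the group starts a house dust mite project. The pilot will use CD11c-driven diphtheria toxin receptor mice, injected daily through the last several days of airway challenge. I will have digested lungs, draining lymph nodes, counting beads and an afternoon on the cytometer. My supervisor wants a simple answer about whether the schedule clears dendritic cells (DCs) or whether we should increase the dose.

Above all, I need to count conventional DCs (cDCs) separately from CD64+ inflammatory DCs. Under repeated dosing in inflamed lung, the inflammatory cells can climb past control numbers and make up the whole loss. Both MHCII+CD11c+ and CD11b+ totals could stay level, and I would end up raising a dose that already works.

My stain therefore needs XCR1, CD11b, Mgl2, CD64 and CD26, plus markers for plasmacytoid DCs and macrophages. I will remove macrophages using several markers together, because a blanket CD64 exclusion would throw away the DCs that expand.

After gating XCR1+ cDC1s, I will separate CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then pick out Mgl2+ cDC2s. Some inflammatory DCs stain weakly for Mgl2, so I must draw the boundaries on inflamed controls.

Those controls should be wild types given identical challenges and toxin. For each subset, I will compute 1 − (mean receptor-mouse count / mean control count), and plot numbers and proportions next to the totals. Then I will do the bookkeeping. Changes in non-overlapping subsets, leftovers included, must add up to the parent's change. Conventional losses balanced by inflammatory gains would mean the depletion is hidden.

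What would make me question the schedule? I expect cDC1s, plasmacytoid DCs and alveolar macrophages all to drop, so their persistence would. Surviving interstitial macrophages would not.

The offset is known only from one strain at one time point in fungal allergy, so my pilot must show whether it happens with mite extract. I will examine the nodes too, since lung subsets can shrink merely because inflammation eases.

If the schedule passes, I will describe the mice as having altered DC composition and fewer alveolar macrophages. Toxin alone can cause neutrophilia, so our type 17 readout should be T cell IL-17. Assigning functions to subsets will take narrower tools, such as Mgl2-DTR or Batf3-deficient mice.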